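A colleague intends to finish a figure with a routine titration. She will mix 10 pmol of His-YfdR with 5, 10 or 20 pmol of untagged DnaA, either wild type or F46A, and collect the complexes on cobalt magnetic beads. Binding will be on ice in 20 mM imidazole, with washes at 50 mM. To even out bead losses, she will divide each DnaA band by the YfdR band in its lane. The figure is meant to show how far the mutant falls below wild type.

The binding conditions are suitable, but the division should go. It assumes that YfdR recovery varies only with handling. In this assay, the more wild-type DnaA she adds, the more YfdR she will recover from the same input, while a matched dose of F46A produces no increase. Wild type would be divided by the larger number, and her figure would lose part of the gap in recovered DnaA.

The increase needs the specific interaction through Phe46, so equalizing total protein will not remove it. How that interaction keeps more YfdR on the beads remains an open question, but the revised procedure does not depend on the answer.

She should keep YfdR at 10 pmol, dispensed from one mix, and retain her matched DnaA doses. For each variant at each dose, she should add a tube lacking YfdR, since a little DnaA adheres to the beads anyway. She also needs YfdR alone, run beside the two 20 pmol reactions and washed identically. Those three lanes will display how the prey affects bait recovery.

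Each gel should carry dilution series of both purified proteins, with all sample bands inside the linear range of the stain. After converting intensities to pmol, she should calculate, for each variant and dose:

Net DnaA = DnaA recovered with YfdR − DnaA recovered without YfdR.

Her concern about lost beads is best met by repeating the whole pull-down, ideally for three independent runs, and showing the spread. Using the bait band to correct for losses would be reasonable only if it matched the bait-alone lane throughout, and with wild-type DnaA it does not.

I recommend going ahead with the extra tubes. The main panel should plot net DnaA against DnaA added, comparing the variants dose for dose, and a panel beneath it should plot recovered YfdR.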